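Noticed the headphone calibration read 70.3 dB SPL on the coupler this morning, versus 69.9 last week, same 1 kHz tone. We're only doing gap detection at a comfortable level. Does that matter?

No, that's fine. A 0.4 dB difference is within what you'd expect just from reseating the headphone on the coupler, and well inside the usual 3 dB audiometric tolerance at 1 kHz. Gap thresholds also change very little with level once the sound is comfortably audible.

Log the reading, leave the gain alone and carry on testing. I'd only investigate if readings moved more than about 1 dB from baseline after reseating, or kept creeping the same way each week.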